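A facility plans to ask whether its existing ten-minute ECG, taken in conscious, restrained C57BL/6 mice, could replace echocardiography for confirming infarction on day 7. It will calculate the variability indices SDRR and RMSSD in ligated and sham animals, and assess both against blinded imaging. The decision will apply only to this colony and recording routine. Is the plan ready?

The test looks for a decrease where values may already be low, and such a floor can conceal real damage. Restrained C57BL/6 mice can show barely any fall, probably because of sympathetic predominance. Someone studying autonomic injury should check baselines, as laboratories' results conflict, and consider C57BL/6 × 129/Sv F1 hybrids. These can start three to four times higher and drop 60–80%, with about half lost after infarction.

A floor misleads, however, only when a flat reading is taken to mean unchanged physiology. This facility asks whether these readings identify infarcts in these mice. If low variability prevents that, then "no" is the correct answer. Run the plan as written, estimate sensitivity and specificity against imaging, and keep echocardiography if the indices discriminate poorly.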